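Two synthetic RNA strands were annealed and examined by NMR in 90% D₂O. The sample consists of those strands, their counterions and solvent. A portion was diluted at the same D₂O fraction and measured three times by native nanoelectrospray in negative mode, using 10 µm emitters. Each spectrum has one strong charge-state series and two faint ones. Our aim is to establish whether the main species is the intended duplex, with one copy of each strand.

Ordinary mass assignment, with allowance for deuterium exchange, is appropriate. Heavy water becomes a detection hazard when a negative-ion spectrum is expected to reveal peptides or proteins. Their signals can nearly vanish, probably into numerous sodium adducts, and a matched H₂O run is then needed. Both analytes in this tube are RNA, which is largely unaffected, so the existing data can be used directly.

First, check the calibration and average the scans from the stable portion of each acquisition. Keep the three measurements separate so that their agreement can be assessed.

Second, determine the charges from isotope spacing or neighboring peaks in each series. Obtain neutral masses by multiplying m/z by the charge magnitude and adding back about 2 Da per charge, since most of the ions removed are deuterons.

Third, predict the mass of each strand in this solvent. For N exchangeable hydrogens, equilibration adds approximately 0.90 × N × 1.006 Da. Treat the interval between the unexchanged and equilibrated masses as the allowed range, because some deuterium can be lost in the source.

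Fourth, compare all three series with the ranges for both single strands, the intended duplex, both homodimers and larger assemblies. Allow for any resolved counterion adducts. If candidate ranges overlap, isolate the main ion and dissociate it to identify its strands.

Fifth, repeat the measurement after further dilution in the same solvent. Chance association during spraying should diminish as concentration falls, whereas a stable duplex should persist.

Finally, report the mean masses, their spread and the assignments. Accept the intended duplex if the dominant species consistently contains one copy of each strand and survives dilution. List the faint series as free strands only if their masses agree, and do not convert peak heights into solution percentages without calibrating the responses.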